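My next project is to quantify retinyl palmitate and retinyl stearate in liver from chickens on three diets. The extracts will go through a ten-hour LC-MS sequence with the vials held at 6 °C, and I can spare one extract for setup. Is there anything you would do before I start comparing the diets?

First compare cold storage with 20 °C. Split your spare extract, as concentrated as the linear range permits, into sealed amber vials kept at 6 °C or 20 °C for ten hours. Inject them alternately several times, without mixing or rewarming.

Cooling seems protective, but another very apolar ester, zeaxanthin dipalmitate in goji extracts, sheds about a tenth of its signal hourly at 10 °C while remaining stable at 20 °C. Your retinyl esters may or may not follow it. If the cold areas fall short by more than injection scatter, measure the diets at 20 °C.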